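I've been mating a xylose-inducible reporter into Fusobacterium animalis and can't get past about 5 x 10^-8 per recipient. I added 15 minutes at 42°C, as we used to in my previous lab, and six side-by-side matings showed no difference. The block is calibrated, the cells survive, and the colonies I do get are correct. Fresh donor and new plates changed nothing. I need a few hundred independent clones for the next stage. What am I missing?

Try ethanol in place of heat, since the stress that helps conjugation differs between organisms. Your frequency is normal for untreated F. animalis, and six paired matings are enough to drop that heat step. Give only the recipient 15 minutes in 12% (vol/vol) ethanol, then wash it out before adding the donor. This can raise efficiency roughly fourfold, but may not suit every strain, so compare treated and untreated halves of a few cultures. Count survivors and total transconjugants, because killing recipients can raise the frequency without adding clones. If survival is poor, reduce the dose or time.

If that isn't enough, consider restriction, since fusobacteria carry varied, strain-specific restriction-modification systems. Mate the empty backbone alongside your reporter, adding a more permissive recipient if you have one. If both plasmids transfer poorly only into your strain, suspect host defences. Look up its systems in REBASE or get its methylation motifs by PacBio or nanopore sequencing. Then either express the corresponding methyltransferases in the donor or remove the sites from the plasmid, using synonymous changes in coding regions. Protection should be checked by digestion where a suitable enzyme exists.

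If the backbone does much better, the insert either adds restriction sites or is burdensome through leaky expression. Keep xylose out of the mating and selection plates, and try a version with the reporter promoter removed to distinguish the two. If this is a suicide vector, recombination may be the limit, so lengthen the homology to about 1 kb or use a replicating backbone.

If everything is poor, look at mating conditions. Use exponential recipients and prereduced plates, compare donor to recipient ratios of 1:1 and 10:1, and try about 6 and 24 hours of contact. Allow a few hours of nonselective recovery, and use the lowest antibiotic concentration that keeps the recipient-only control clean.

Meanwhile, you may be able to get there by scale alone. At your frequency, 10^10 recipients gives about 500 colonies, or roughly ten to twenty matings with 10^9 each once you allow for losses, and fewer if ethanol helps. Pilot a few first, since yield may not scale with cell density, and spread each over several plates. Keep the matings separate and recovery short, because colonies from one mating can be siblings. If every clone must be provably independent, use many small spots and pick one from each, or barcode the plasmid.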